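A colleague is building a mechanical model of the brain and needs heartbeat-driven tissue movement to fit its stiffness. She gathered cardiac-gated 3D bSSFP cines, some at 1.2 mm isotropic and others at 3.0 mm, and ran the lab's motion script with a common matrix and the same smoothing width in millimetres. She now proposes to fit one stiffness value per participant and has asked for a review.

Most people would feed every displacement map into the fit, treating the coarse ones as slightly muted versions of the truth. That is unsafe if the script uses phase-based optical flow. Above roughly 1.8 mm, this technique can overstate movement despite the matching she has done. Under a fixed load, a model would tend to explain the excess as softer tissue.

The technique reads motion from changing brightness, so mixing fluid and tissue within a voxel may add false movement. This explanation is only suspected, and the bias has no established size that she could subtract.

She should restrict the fit to the 1.2 mm scans and reacquire the others at that resolution. To see whether the coarse data are usable, she can image one volunteer twice under each protocol, carry all four scans through the model, and compare the protocol difference with the spread between repeats.

Even fine scans yield only apparent displacement. Before quoting absolute stiffness, she needs to check amplitudes against DENSE or time-integrated phase-contrast velocities.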